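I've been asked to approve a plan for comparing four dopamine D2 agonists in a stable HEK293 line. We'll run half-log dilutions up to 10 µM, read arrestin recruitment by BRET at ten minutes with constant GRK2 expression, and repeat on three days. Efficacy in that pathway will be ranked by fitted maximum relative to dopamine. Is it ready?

Ranking by maximum fails if a small input already gives the whole output. Mycobacteria with undetectable amounts of a restored protein can grow almost normally in amoebae, probably for that reason. At D2, the danger comes from amplification between receptor and sensor. GαoA BRET can raise very weak agonists to dopamine's height, although labs' results vary and anyone using it should check with aripiprazole.

But this plan measures arrestin recruitment. Each arrestin has to bind a receptor to be counted, whereas one receptor can activate G protein after G protein. Weak agonists therefore give low plateaus, and this is just the readout I'd move to if GαoA were saturated. I'll approve it as written: ten-minute reads, steady GRK2, three repeats, and a ranking by fitted maximum against dopamine.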